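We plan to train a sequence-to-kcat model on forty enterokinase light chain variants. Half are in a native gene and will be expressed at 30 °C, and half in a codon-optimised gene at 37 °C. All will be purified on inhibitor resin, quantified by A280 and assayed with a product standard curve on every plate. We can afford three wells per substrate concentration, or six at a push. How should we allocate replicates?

Plate-to-plate signal drift is the usual concern, but your standard curves cover that. I'd look at the denominator, where a signal from all the material represents only its functional part. Other contributors inflate such a figure identically on every rereading. Dye measurements on virus-like particles, for instance, can mostly reflect co-purified vesicles, however precisely they're repeated.

In your case, impaired enzyme would raise A280 and lower kcat. If its share differs between your two sets, the model will learn production history as though it were sequence.

Extra wells can't fix that. Gene version and expression temperature can move this enzyme's apparent kcat severalfold without any amino acid change, even after active-site affinity purification, probably by affecting folding. First put all forty and the parent into one coding background, and express them at one temperature. Keep three wells, and spend the savings on independent preparations and, if feasible, active-site titration. Use the spread between those matched preparations as the uncertainty you give the model.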